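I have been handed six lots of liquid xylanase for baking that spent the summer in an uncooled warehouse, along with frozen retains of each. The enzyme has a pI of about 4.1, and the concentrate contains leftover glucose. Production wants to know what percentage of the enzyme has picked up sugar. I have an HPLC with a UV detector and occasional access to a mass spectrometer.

Boronate affinity will separate the glycated molecules, but my main decision is the loading salt. If I copy the customary 250 mM ammonium acetate with magnesium, this acidic enzyme may stick without carrying any sugar, and I will overstate the damage.

I will remove glucose by size exclusion and load in 100 mM ammonium acetate alone, pH 8.6. Then I will run a retain and a warehouse sample at concentrations on either side, keeping whichever gives the least retain binding while replicates still agree.

Elution needs about 400 mM sorbitol in that buffer, since less can leave protein behind. I should confirm that more releases nothing extra. From blank-corrected 280 nm areas, I will report bound / (bound + flow-through) as apparent glycation, with each retain alongside.

Could low salt let glycated enzyme escape? Intact masses will tell me, and only substantial +162 Da material in the flow-through would justify more salt. I will check the bound fraction too, because storage can create unglycated variants that bind. These settings come from one enzyme and one column type, so mine need verifying.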